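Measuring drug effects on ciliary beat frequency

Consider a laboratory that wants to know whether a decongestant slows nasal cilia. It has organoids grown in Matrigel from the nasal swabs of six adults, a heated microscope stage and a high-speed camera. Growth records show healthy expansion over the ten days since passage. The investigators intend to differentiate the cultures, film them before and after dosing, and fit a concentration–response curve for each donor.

The customary approach borrows the lung protocol and moves straight into differentiation medium, but this can leave too few beating organoids to support a curve. Lung organoids are already hollow. Nasal organoids are largely solid and probably lack space for cilia, which point inward.

Lumens should therefore be enlarged first. Culture for four days in Advanced DMEM/F-12 with 1% each of HEPES, GlutaMAX and penicillin/streptomycin stocks, omitting all growth factors and inhibitors and renewing the medium halfway. Verify that cavities have become larger and more common. Only then supply 10 µM DAPT in complete PneumaCult-ALI, including supplements, heparin and hydrocortisone, renewed every second day.

Dense beating is expected after another six to ten days. Mature cultures are stable for roughly two weeks, so dose on one fixed, early day. Report the proportion of all organoids beating alongside their frequencies.

Experience across laboratories is mixed, and the pretreatment's own effect on frequency is unmeasured. Pilot it against a direct switch, then prepare drug and vehicle groups identically.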